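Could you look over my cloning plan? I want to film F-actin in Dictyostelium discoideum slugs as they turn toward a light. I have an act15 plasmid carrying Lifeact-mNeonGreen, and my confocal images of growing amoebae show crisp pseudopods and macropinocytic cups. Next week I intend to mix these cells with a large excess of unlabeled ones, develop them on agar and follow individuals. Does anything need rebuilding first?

Yes. Rebuild the insert as mNeonGreen, linker, Lifeact, stop codon. Your present design leaves mNeonGreen's own C-terminus free, an arrangement that works in growing amoebae but can lose most of its fluorescence by the slug stage, possibly through degradation. Lifeact accepts an N-terminal tag, and that order holds its signal better. Switching to the coaA promoter would even out expression without curing the loss. For any future probe that needs the fluorophore last, use Achilles, which works with 488 nm excitation and a GFP filter.

The evidence is narrow and other labs' results are mixed, so develop your old and new lines side by side. Include Lifeact-Achilles as a reference, bearing in mind that this fusion also needs validating. Match the vector, promoter and imaging settings. Measure growing cells and both ends of about ten slugs per line, subtract background, and divide the slug median by the growing-cell median.

Do this before adding unlabeled cells. A failing construct can leave a few bright cells that look just like the sparse labeling you want.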